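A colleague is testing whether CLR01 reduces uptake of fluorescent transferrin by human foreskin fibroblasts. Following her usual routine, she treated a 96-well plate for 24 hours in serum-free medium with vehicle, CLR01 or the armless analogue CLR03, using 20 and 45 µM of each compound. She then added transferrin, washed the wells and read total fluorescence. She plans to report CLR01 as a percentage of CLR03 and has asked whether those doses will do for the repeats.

**Review.** The control doses need revisiting. Under these conditions CLR03 can reduce viability above 16.7 µM, whereas CLR01 is tolerated up to 50 µM. If CLR01 leaves a signal fraction r and CLR03 leaves a cell fraction v, her comparison gives about r/v. Losing a fifth of the control cells would make 60% inhibition look like 50%.

The onset is poorly established, so she should titrate both compounds under her exact conditions, sampling closely from 15 to 50 µM and using MTT plus nuclear counts. Each compound then gets its own limit, using a criterion chosen in advance, such as 90% of vehicle viability.

The repeats should include equal, tolerated doses, probably 5 and 15 µM, where CLR03 matches vehicle in cell number and fluorescence. CLR01 doses beyond the control's limit should be compared with vehicle, with viability measured alongside. An effect confined to those doses leaves cavity dependence untested.

Correcting the existing plate for cell number is insufficient, because stressed cells may take up transferrin differently. Adding serum risks suppressing CLR01 activity.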